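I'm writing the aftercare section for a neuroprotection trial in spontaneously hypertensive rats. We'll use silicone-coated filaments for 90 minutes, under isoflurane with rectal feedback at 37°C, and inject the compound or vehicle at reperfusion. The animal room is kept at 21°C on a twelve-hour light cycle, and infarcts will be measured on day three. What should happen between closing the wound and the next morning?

Your plan tightly controls an influential variable, then releases it while the outcome is still being decided. That is risky wherever the procedure also disables the subject's own means of control, because the environment takes charge until those return.

The variable here is temperature, and the room will likely drag it down. Isoflurane washes out rapidly, but probably leaves thermoregulation impaired for a while. A cooled brain suffers less damage, so your infarcts could come out too small. Cooling might also enhance the compound's effect even if both groups cool alike, though that is unproven.

Without strokes, and on vehicle alone, these rats can drop to about 34.5°C roughly 45 minutes after waking at 21°C. Don't expect stroke fever to rescue yours. It depends on ischemia reaching the hypothalamus, and this strain averages only 37–38°C after occlusion even with added warmth.

Place every cage half over a 37°C mat for about six hours, so that the rat can choose its spot, and record the air temperature alongside. Pilot this in shams and stroke animals with implanted loggers sampling every five minutes. Compare minima, times to minimum and time below 36°C across treatments, checking absolute values as well. Continue logging through 24 hours, and extend the warming if needed, since an occasional rat falls below 35°C after the mat is removed.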